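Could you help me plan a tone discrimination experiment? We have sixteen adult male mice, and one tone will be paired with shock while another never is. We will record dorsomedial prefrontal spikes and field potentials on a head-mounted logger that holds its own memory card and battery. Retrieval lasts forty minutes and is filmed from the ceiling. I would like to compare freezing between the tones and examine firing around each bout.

First find out whether mice wearing this logger can be scored at all. Even adult males may park a device on the floor or wall, nose lowered or head askew. Freezing and rest then look the same, and manual scoring will not rescue the data. Support for this warning is only qualitative, and we do not know whether habituation helps, so treat these steps as precautions.

1. Weigh the logger with its card, battery, connector, and cement. Use the lightest, lowest, most centered arrangement. Since you want bout timing, consider a counterbalanced tether and commutator.

2. Before implanting all sixteen, film a few habituated, unconditioned animals for forty minutes with and without the logger. Add a camera at floor level, and compare locomotion, immobility, and propping. This step decides the design.

3. If the logger causes propping or raises immobility beyond its daily range, reduce or support the weight and repeat.

4. With posture normal, calibrate your motion threshold. After conditioning, confirm that immobility starts low and climbs during the shock-paired tone. List ambiguous time separately, and test discrimination with it counted as freezing and as rest.

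5. If such time remains common, report no freezing from the recorded mice. Run a logger-free behavioral cohort under the same protocol, and compare tone-aligned firing with baseline. You will lose alignment to individual bouts.

6. You can also examine firing during strong 4 Hz oscillations. Apply a zero-phase 2–6 Hz filter to the field potential and take the Hilbert amplitude envelope. Mark where it exceeds its median plus one median absolute deviation, both taken from the baseline before the first tone. Verify a distinct spectral peak and a rise in the ratio of 2–6 Hz to 1–100 Hz power during conditioned tones. Call these episodes a neural state. The threshold is unvalidated for detecting freezing, and using it to claim prefrontal coding of freezing would be circular.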